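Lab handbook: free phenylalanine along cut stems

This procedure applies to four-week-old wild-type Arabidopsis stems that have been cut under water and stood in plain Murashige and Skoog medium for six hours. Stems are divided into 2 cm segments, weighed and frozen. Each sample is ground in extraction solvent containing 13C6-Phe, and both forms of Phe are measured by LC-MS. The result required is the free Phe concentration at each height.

1. Use the same labeled spike and calibration range at every height. Upper segments need lower labeled standards when Phe is fed through the cut end, where the lignifying base appears to capture it. Here the label arrives in the extraction solvent, so every sample receives its full share.
2. Match the spike to the expected native pool, which is tens of nmol/g and fairly even along the stem. For 50 mg of tissue, 1 nmol should give peaks of comparable size.
3. Keep samples cold and mix thoroughly, so that metabolism stops and both forms undergo the same losses.
4. Prepare unlabeled standards equivalent to about 2–200 nmol/g, each with the same spike. Check that a first extract falls within the curve before running the batch.
5. Convert each unlabeled-to-labeled peak ratio to nmol using that curve, then divide by fresh weight. The ratio compensates for handling losses and ion suppression.
6. Investigate any unusually weak labeled peak as a pipetting, recovery or ionization problem, since all tubes started with equal amounts.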